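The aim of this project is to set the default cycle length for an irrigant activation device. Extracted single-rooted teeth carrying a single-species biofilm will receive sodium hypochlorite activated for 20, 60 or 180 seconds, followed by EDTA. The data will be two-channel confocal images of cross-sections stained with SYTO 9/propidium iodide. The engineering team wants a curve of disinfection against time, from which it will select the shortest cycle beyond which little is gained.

**Main threat.** The cycle will not be selected from raw red/total fluorescence. Hypochlorite followed by EDTA can erode dentin so that it stains red without bacteria, brightly at the canal and faintly farther out. If longer cycles cause more erosion, the curve could keep climbing after killing has stopped. Neither extra rinsing nor a saline baseline would remove that bias.

**Specimens.** Teeth will first encounter hypochlorite during their assigned cycle. Preparation will consist of saline instrumentation, sonically activated 17% EDTA and an ultrapure water rinse. A pilot will establish the least EDTA time needed to open tubules.

**Background.** Every cycle length will also be run in full on uninfected roots. Untreated infected and uninfected roots will complete the controls, with imaging settings, depths and levels matched throughout. Direct measurement is necessary because the artifact lacks independent confirmation and an established correction.

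**Validation.** Readers working at high magnification will separate bacteria inside tubules from wall rings and matrix glow. Analysis will proceed only if they find virtually no killing in uninfected roots at every duration. Otherwise, the imaging will be declared confounded and the curve built from culture counts.

**Outcomes.** Coronal, middle and apical sections will each provide an eradication area, defined as the outlined zone of dead bacteria less the canal lumen. Colonized area will be obtained likewise from green signal in infected controls. Areas are preferred to depths because sclerosis makes penetration uneven. Each section will also be divided into 16 equal sectors. The survivor fraction is the number containing green bacteria within the irrigant's reach divided by the number evaluable.

**Models and decision.** Duration, root level and sclerosis grade will be fixed effects, with a random intercept for tooth. Skewed areas will be log-transformed, and sector counts modeled as beta-binomial. We will choose the shortest cycle beyond which neither outcome meaningfully improves at matching levels. Both will be reported, and the choice will remain provisional because these measures are exploratory.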